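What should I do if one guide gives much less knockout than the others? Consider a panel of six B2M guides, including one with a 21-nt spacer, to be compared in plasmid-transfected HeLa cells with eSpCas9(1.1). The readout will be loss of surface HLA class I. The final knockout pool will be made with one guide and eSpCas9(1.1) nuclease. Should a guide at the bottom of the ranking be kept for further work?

Drop it, provided the assay is working. A low nuclease score is a poor reason for rejection when the final edit will use paired D10A nickases, because a weak guide can then succeed alongside a strong one nicking the other strand. Your pool will be made with one guide and the nuclease. Both cutting domains have to act and no partner is present, so the screen measures exactly the activity you need.

Transfect the same amount of DNA for each guide, and include a non-targeting control and a guide known to work. Allow time for existing surface protein to turn over, then stain all samples on the same day. If the known guide also fails, check transfection and staining before judging the panel.

Otherwise, rank the six by the fraction of HLA-negative cells. Hold the 21-nt guide to the same standard as the rest. A nickase test would add nothing to this choice. Discard the poor performers and make the pool with the most active guide that meets your specificity requirements.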